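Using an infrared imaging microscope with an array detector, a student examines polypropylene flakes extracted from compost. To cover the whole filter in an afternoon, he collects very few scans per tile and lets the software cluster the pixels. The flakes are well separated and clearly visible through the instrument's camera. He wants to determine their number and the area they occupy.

**Why might the clusters mislead him?**

Infrared spectra, like Raman spectra, weaken at particle edges. Unassigned pixels shrink or erase flakes, lowering the count and especially the area.

**What should he do instead?**

He should count and size flakes from camera outlines validated against hand marking, then identify each with one longer measurement near its middle.

**Is the loss certain?**

No, reports from different laboratories disagree. He should overlay both images, remeasure unassigned flakes and calculate what fraction of the confirmed optical area was mapped.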